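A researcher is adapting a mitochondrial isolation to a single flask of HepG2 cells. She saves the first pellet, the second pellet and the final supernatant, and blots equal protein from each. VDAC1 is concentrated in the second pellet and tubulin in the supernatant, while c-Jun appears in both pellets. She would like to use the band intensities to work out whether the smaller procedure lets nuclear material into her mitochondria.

Begin with what the second pellet contains. Let f be the share of its protein that comes from nuclei, and suppose for simplicity that the rest is mitochondrial. If a marker gives signal N per microgram of nuclear protein and M per microgram of mitochondrial protein, the pellet's signal per microgram is

S = fN + (1 − f)M.

Dividing by the signal from a pure nuclear lane gives

S/N = f + (1 − f)M/N.

The band ratio thus tracks contamination alone only when M is effectively zero. For c-Jun and Jun-D in HepG2 cells, that condition fails, because both also localize to mitochondria. Even at f = 0, a signal M remains, and no amount of spinning removes it. Their mitochondrial share is not established, so M cannot be subtracted and no percentage cutoff can be set. One measurement leaves two unknowns.

The solution is to choose a marker for which the second term drops out. Histone H3 packages nuclear DNA, whereas mitochondrial DNA is not packaged in nucleosomes. For H3, S is approximately fN, and the procedure follows.

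1. Make f small. Sediment nuclei at about 720 × g for 7 minutes, withdraw the top 70% of the supernatant, and centrifuge that at 10,000 × g for 12 minutes.
2. Make the lanes comparable by loading the same mass, 15–20 µg, in each.
3. Retain the 17 kDa histone by keeping the dye front on the gel and preferably blotting onto a 0.2 µm membrane.
4. Show that N is large. Without intense nuclear H3, an empty mitochondrial lane could simply reflect failed detection.
5. Inspect S on a long exposure. Absent or barely visible H3, with enriched VDAC1 and faint tubulin, means the fraction passes whatever c-Jun shows. Clear H3 means repeating the slow spin or homogenizing less forcefully.

Since M may differ between cell types, any substitute marker must be checked against H3 in the same cells. The argument says nothing about other organelles in the pellet.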